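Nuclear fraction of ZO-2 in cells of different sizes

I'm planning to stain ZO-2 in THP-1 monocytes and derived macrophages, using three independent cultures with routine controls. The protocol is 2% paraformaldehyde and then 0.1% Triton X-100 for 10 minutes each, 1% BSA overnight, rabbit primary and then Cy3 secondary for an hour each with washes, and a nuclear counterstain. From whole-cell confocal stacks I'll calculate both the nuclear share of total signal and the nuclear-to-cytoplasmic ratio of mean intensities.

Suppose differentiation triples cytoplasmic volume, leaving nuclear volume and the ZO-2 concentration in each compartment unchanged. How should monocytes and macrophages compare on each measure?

The nuclear share depends on both concentration and volume, whereas the ratio of mean intensities depends only on concentration. A wrong result despite clean controls would most plausibly come from a step that alters one compartment's signal differently in the two cell types.

Working backwards, the first candidate is segmentation, which staining controls cannot check. A monocyte's thin cytoplasmic rim and a spread macrophage's flat edges both blur into their surroundings, lowering the cytoplasmic mean. This could shift the ratio modestly, but mimicking a threefold concentration change would require grossly mismatched masks. Measuring means away from compartment boundaries limits the error.

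Before that comes antibody binding. Human Fc receptors can bind rabbit IgG, BSA does not block them, and a secondary-only control would miss this. The added signal would be mainly extranuclear and could change with differentiation. However, halving the ratio would require extra background equal to the entire specific cytoplasmic signal. That is unlikely to go unnoticed if the routine controls include matched rabbit IgG on both cell types.

Earlier still, light fixation could let some soluble ZO-2 escape during permeabilization and overnight blocking, which no negative control would reveal. Yet ZO-2 is a large scaffold protein with many binding partners, and it is crosslinked before detergent is added. Substantial loss selective for both compartment and cell type is unlikely.

Macrophages should therefore show a lower nuclear share and essentially the same nuclear-to-cytoplasmic ratio of mean intensities. If the monocyte share is f, the macrophage share is f/(3 − 2f), so 50% would become 25%, and 30% would become 12.5%. The fall reflects three times as much cytoplasm at the same concentration and does not indicate that ZO-2 has left the nucleus.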